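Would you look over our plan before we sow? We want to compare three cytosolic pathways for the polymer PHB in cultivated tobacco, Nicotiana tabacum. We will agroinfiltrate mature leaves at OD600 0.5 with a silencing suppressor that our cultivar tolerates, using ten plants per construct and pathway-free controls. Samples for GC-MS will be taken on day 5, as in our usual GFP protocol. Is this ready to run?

I would query one thing, which is that a single sampling date has been inherited from a rapidly appearing product. A lone early reading cannot distinguish something that is lagging from something that will never happen. Immunologists meet this when measuring light from stimulated horse neutrophils. The peak comes far later than reported in pigs or deer, nobody knows why, and stopping at the customary time makes a slow response look weak.

Your GFP protocol could cut the polymer short in just that way, and you might write off three functional pathways, or tobacco as a host.

In the related N. benthamiana, cytosolic PHB can be undetectable at days 3–5 even as reporters peak, probably owing to slow accumulation. It becomes quantifiable with a second infiltration on day 5 and harvest on day 13. For tobacco that is grounds for suspicion, so run a pilot with your reference construct first. Sample some marked patches on day 5, re-infiltrate the rest and their controls from fresh cultures, and sample those on day 13, recording any damage. If tobacco shares the delay, the later samples should contain clearly more polymer. Run the full comparison on a schedule that lifts the reference above both the controls and the quantification limit.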